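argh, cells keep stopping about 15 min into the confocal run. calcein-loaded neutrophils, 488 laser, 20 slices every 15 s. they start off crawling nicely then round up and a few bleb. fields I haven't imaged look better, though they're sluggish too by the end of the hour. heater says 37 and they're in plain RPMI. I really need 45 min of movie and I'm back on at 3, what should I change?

It's most likely phototoxicity, with the medium making even unimaged cells sluggish. For 3 o'clock:

1. Cut the light. Take 5 to 7 slices every 30 s, halve the laser power, open the pinhole and turn off averaging.
2. Add 20 to 25 mM HEPES and 0.5% BSA or 2% heat-inactivated serum. Plain RPMI turns alkaline without CO2.
3. Load fresh cells with less calcein, around 0.2 to 0.5 µM, since the excited dye drives damage.
4. Cover the dish and check the liquid's temperature, which can be well below the heater reading.

Run a 20 minute test, then compare with an unimaged field. If only imaged cells stall, switch to a far-red dye or transmitted light, which is enough for tracking. If both do, suspect temperature or ageing cells.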